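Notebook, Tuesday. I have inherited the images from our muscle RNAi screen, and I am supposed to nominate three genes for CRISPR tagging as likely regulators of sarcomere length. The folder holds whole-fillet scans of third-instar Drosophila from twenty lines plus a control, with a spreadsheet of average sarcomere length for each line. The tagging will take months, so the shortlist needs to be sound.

Sorting that spreadsheet might just select growth genes, because small third instars tend to have short sarcomeres. I'll remeasure VL3 alone, adding its end-to-end length. Evidence for the size trend varies among labs, so I'll plot it within our lines first. Then I'll fix a shared interval, probably 400–500 µm, average qualifying fibres per larva and rank each line against the control. Lines that barely overlap need fresh larvae. I must also confirm that the control lacks Tubby, which shortens sarcomeres, and check the candidates' crawling, since weak contraction can lengthen sarcomeres indirectly.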